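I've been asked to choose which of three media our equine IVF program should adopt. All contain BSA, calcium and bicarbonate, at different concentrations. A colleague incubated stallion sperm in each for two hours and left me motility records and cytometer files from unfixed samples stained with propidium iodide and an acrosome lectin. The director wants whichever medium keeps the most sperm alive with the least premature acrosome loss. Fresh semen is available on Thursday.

Before ranking anything, I need to know which sperm were counted. These media make motile sperm stick head to head, so the singlet gate favors dead cells. Viability can read 20–30 points low and total acrosome reaction too high. I could end up rejecting the medium that best sustains swimming.

First I'll calculate percent membrane-intact minus percent motile. Swimmers have intact membranes, so it should be around zero or above. Large deficits, with clumps under the microscope, mean repeating on Thursday. Regating won't help, since each clump is one event.

Dispersal damages living membranes, so order matters. I'll give a million sperm in 1 mL of Dulbecco's PBS 1 µL of fixable red viability dye for 30 minutes in darkness, then fix in 2% paraformaldehyde. After washing come 10 minutes in 1% Triton X-100, another wash, and 10 minutes with FITC-PSA (37.5 µg/mL) in Accumax. Dye-dim means membrane-intact, and PSA-dim means reacted.

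I'll recommend a medium only once the deficits are within a few points.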